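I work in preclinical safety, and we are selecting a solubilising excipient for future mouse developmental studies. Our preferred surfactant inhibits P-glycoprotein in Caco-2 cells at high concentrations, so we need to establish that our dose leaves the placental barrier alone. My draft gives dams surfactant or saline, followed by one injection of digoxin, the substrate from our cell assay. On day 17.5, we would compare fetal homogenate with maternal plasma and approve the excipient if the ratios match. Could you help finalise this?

Matching ratios could lead you to approve an excipient that strongly inhibits placental P-glycoprotein. In mice, the transporter lies between two syncytial layers connected by gap junctions. Digoxin, being narrow and poorly permeable, appears to pass through these channels, so even total inhibition barely moves its fetal ratio. Caco-2 cells cannot reveal this.

1. Replace digoxin with paclitaxel. This is the change that matters most. Any substitute should have high passive permeability and a minimal projection diameter above roughly 1.4 nm. Do not select by molecular weight.

2. Size the groups for partial inhibition. The predicted fold rise is R/[1 + a(R − 1)], with R the steady-state knockout-to-wild-type ratio and a the fraction of activity retained. At your gestational age, losing half the activity should raise the paclitaxel ratio by about three quarters, against under a fifth for digoxin.

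3. Infuse the probe, beginning with about 3 µg/h subcutaneously for 48 hours, and verify the plateau. A single injection reflects how quickly drug crosses.

4. Collect fetal plasma, since homogenates also reflect P-glycoprotein in fetal tissues. Control concentrations will be only a few percent of maternal, so aim to quantify 0.2 ng/mL.

5. Measure maternal and fetal unbound fractions by equilibrium dialysis in each arm. Calculate the unbound ratio as total fetal-to-maternal ratio × fetal unbound fraction ÷ maternal unbound fraction. A surfactant may itself change free paclitaxel. Match gestational ages closely, because fetal albumin is climbing steeply.

6. Add a knockout or known-inhibitor arm, and quantify MDR1A and MDR1B in the labyrinth. An unbound ratio below one is insufficient evidence of activity, since it occurs without P-glycoprotein too.

The bypass has not been demonstrated directly, and the diameter cutoff is provisional. Approve the excipient only if the positive control responds clearly and your confidence interval excludes a meaningful rise. That conclusion will apply to mice only.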